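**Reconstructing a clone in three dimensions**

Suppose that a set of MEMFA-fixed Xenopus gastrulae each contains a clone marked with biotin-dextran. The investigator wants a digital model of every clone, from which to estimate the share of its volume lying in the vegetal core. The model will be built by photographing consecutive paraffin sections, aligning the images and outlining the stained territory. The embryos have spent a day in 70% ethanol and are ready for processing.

Any yolk lost during cutting disappears from the model, so the estimate depends on specimen preparation. After an hour each in absolute ethanol and isopropanol, **clear the embryos in xylene for 12–16 hours**, then infiltrate with paraffin for one hour at 65°C. Small size and fear of brittleness suggest a half-hour clearing, but yolk-rich stages reportedly cut better after an overnight soak, possibly because yolk gives up alcohol slowly. This is a qualitative observation, so confirm on spare embryos that the core remains in place before sectioning those intended for reconstruction.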